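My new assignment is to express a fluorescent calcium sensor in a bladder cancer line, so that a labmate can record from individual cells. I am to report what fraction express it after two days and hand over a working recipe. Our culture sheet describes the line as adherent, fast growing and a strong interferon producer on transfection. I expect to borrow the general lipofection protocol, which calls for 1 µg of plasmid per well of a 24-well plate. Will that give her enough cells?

The line on the sheet about interferon deserves most of my attention. I tend to assume that more plasmid means more expressing cells, but that can fail in cells that react strongly to foreign DNA. PC-3 prostate cancer cells go from something like 40% positive to 70% when the plasmid is cut to a tenth and the lipid is left alone. Borrowing the general protocol could therefore cost me cells.

That behavior is known for PC-3 with Lipofectamine LTX and EF1α-driven GFP, at one to two days. I have another line and another construct, so I would bet on a low dose but must check before handing it over. I also have to remember that the benefit is in the proportion of positive cells. A cell that barely clears background may be useless for recording calcium.

This is what I need to do.

1. I will seed 50,000 cells per well on a single plate, with replicates for each dose and some untransfected wells for background.
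2. I will make three separate mixes, providing 1, 0.25 and 0.1 µg of sensor plasmid per well.
3. Each mix will get the entire lipid volume specified for 1 µg. My habit is to preserve the ratio, but the raised ratio might be part of what helps, so the lipid stays fixed.
4. I will not pad the smaller doses with empty vector. That would put the DNA load and ratio back where they started and might remove any benefit.
5. I will add all the complexes in the same medium and handle the wells alike.
6. At 48 hours I will measure percent positive, sensor brightness and viable count, using a brightness cutoff agreed with my labmate beforehand.

For each dose, I will multiply the viable count by the fraction of live cells above her cutoff. The dose with the largest product goes into the recipe.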